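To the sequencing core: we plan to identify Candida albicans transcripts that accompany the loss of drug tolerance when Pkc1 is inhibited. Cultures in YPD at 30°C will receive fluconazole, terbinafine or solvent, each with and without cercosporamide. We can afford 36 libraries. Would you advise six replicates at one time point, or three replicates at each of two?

Both allocations assume that one inhibitor will serve with every drug. Agents given together sometimes counteract each other, and the resulting bias recurs in every replicate. Your terbinafine cultures might keep their tolerance, leaving you with precise profiles of the wrong state.

Cercosporamide does enhance fluconazole, but it can fail with terbinafine and reportedly protects hypersensitive mutants against it. The probable cause is inactivation, on limited evidence.

Please pilot staurosporine for the terbinafine arm before booking. Titrate around 37.5 ng/mL to the highest dose retaining about 90% of growth, and verify in your flasks that each inhibitor sensitises cells to its own partner. Add a staurosporine-only group, since it affects many kinases. That makes seven conditions, so submit five replicates at one time point, for 35 libraries, once both pairings have passed.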